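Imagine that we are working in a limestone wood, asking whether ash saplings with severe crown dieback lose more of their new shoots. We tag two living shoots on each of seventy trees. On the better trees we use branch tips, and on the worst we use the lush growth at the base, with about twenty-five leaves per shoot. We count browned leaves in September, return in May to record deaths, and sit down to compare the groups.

Average everything, and our sickest trees may look healthy. Vigorous collar sprouts can show far less necrosis and winter death than ordinary shoots, despite their susceptible host and extra leaves. If half a group's shoots are sprouts and hardly any of those die, its apparent mortality is roughly halved. So put shoots with more than twenty leaves in their own class, and compare trees using ordinary branch shoots, tagging more if necessary. The evidence here is thin, so check that cutoff by plotting both outcomes against leaf count and shoot origin.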